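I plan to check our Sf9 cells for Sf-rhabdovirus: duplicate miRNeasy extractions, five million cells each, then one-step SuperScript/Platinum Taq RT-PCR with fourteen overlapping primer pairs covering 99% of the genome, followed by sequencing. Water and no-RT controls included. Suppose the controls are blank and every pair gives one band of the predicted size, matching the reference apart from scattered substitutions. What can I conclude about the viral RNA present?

Standard RT-PCR was developed largely on cellular messenger RNA, and relies on a template that can be freed from protein, copied continuously and distinguished from DNA. Rhabdovirus genomes are tightly coated with nucleoprotein, but the phenol and guanidinium in the miRNeasy procedure strip this away, and the kit recovers long RNA as well as small RNA. Sf9 DNA contains integrated rhabdovirus-like fragments, but blank no-RT controls exclude DNA as the source of the bands, and transcripts of those partial, divergent fragments could not supply a near-complete match to the reference.

Continuous copying could fail if reverse transcriptase skipped across folded RNA, producing apparent deletions. To matter, this would have to yield shortened products or sequences with gaps. Every product here has the predicted size and sequence, so there is no such artefact to explain.

The remaining assumption is that there is one kind of template. Infected cells contain genomes, antigenomes and messenger RNAs, and sometimes defective genomes. With both primers present during reverse transcription, either strand can be copied, and separate amplicons need not come from the same molecule. A defective RNA lacking primer sites could also go unseen. However, ordinary single-gene messages would not account for products spanning gene junctions, and a set of fragments that covered everything without any full-length genome is much less plausible than an ordinary persistent infection. This limits claims about purity and proportions without undermining the identification.

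The cells can therefore be reported as containing Sf-rhabdovirus RNA representing essentially the whole genome, closely related to the reference, with no deletion or rearrangement detected in the amplified regions. Full-length genomes are very probably present. Substitutions that agree between the two extractions can be accepted as features of the resident virus's consensus sequence. The result does not cover the remaining 1%, exclude coexisting defective RNAs or itself demonstrate infectious particles.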